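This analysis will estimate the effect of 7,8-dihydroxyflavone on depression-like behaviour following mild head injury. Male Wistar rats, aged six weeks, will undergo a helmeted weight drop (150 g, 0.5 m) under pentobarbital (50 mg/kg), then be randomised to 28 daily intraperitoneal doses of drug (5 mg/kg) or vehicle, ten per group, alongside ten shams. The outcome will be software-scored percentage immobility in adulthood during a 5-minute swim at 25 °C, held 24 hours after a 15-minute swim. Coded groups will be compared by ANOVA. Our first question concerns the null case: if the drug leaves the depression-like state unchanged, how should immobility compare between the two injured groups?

If I imagine a convincing but false drug effect, despite randomisation, coding and sensible sham values, I first suspect that the software faithfully measured movement unrelated to mood. The drug might stimulate activity or repair a motor deficit. To shift immobility by ten percentage points, though, it would have to add 30 seconds of movement. This is a mild, helmeted impact followed by at least four weeks of recovery, so I expect little motor impairment left to repair. Nor is 7,8-dihydroxyflavone a recognised stimulant at this dose. A motor difference that large seems unlikely.

Working further back, I reach the first swim. Immobility on the second day is partly learned, so a drug acting on TrkB signalling might alter it through memory. That would require appreciably different retention between the groups, and I expect both to remember a stressful 15-minute swim a day later after so mild an injury. The pentobarbital is long gone, and the repeated injections and water temperature are shared, so none of those should separate them.

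If the drug leaves the depression-like state unchanged, I therefore expect similar immobility in the two injured groups, differing only by sampling variation. Both would exceed the shams if the injury produces a lasting effect, so I would read the direct drug-versus-vehicle contrast, since the overall ANOVA could be significant from injury alone. A brief open-field test before the first swim would help support any positive finding, but the null expectation stands.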